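What does the difference between treated and untreated samples really measure?

Consider amyloid clusters detected by the leaks they cause in vesicles. An inhibitor of their formation on fibrils also silences clusters formed elsewhere. Counting all the lost leakage as fibril-derived gives that route too much credit.

Likewise, the Notch inhibitor DAPT can dampen calcium entry triggered through the channel Piezo1, so a diminished cellular response need not reflect Notch alone. Either difference sums every action of the reagent that affects the readout.

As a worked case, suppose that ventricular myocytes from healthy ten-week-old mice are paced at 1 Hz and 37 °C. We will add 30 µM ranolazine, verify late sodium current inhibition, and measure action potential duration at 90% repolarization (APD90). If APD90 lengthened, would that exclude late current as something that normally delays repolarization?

Ranolazine corresponds to the two inhibitors, and APD90 to their composite readouts. Their side actions reinforce the intended effect. One that opposed it would instead hide a real contribution, so the exclusion would be unsound.

Prolongation is in fact ranolazine's effect in these cells. Its well-known block of IKr is an unlikely explanation, because mice scarcely use that potassium current, but it may block others. To answer the question, apply the more selective eleclazine at 10 µM, verify inhibition again, and compare percentage changes with time-matched vehicle. Expect shortening even in these healthy cells, suggesting that basal late current does delay repolarization.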